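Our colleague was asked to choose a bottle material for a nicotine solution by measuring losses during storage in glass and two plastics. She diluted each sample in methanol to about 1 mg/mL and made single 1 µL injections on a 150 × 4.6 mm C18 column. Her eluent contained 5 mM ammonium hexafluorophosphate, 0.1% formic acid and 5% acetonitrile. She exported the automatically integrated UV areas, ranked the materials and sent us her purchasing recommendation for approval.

The ranking should wait, because small differences between bottles could reflect inconsistent integration. It was natural to ignore an injection amounting to less than 0.1% of the column's void volume. However, nicotine's retention here rests on a low concentration of chaotropic anion, and that much methanol can deform its peak differently each time. A table of single areas cannot reveal this.

She should repeat the measurements with 20 mM salt in the aqueous component, using mobile phase to dilute both samples and standards. If the procedure locks in the eluent and diluent, she should halve the injection to 0.5 µL.

Before comparing materials, she should overlay about six runs from her most concentrated vial under the final conditions and examine shoulders, widths, tailing and areas. The salt level at which instability stops is not well defined, so her column needs its own check. Persistent variation calls for comparing diluents at equal load, followed by different volumes at equal mass. We can approve a material once its advantage exceeds the variation among repeat injections and replicate bottles.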